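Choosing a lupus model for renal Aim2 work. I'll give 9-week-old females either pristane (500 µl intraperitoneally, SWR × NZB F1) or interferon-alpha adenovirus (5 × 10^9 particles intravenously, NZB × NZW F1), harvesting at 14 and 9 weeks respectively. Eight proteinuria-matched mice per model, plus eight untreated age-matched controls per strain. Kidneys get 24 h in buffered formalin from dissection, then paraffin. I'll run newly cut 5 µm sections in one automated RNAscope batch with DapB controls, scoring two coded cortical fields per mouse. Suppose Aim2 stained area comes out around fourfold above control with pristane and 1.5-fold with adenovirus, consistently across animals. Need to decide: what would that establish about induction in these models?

Let's ask what RNAscope needs from our tissue. It was built for formalin-fixed paraffin sections with reasonably preserved, accessible RNA, and promptly fixed, freshly cut mouse kidney fits that well.

Could degradation hide induction in the adenovirus group? DapB only reports background, so it wouldn't tell us. But to turn fourfold into 1.5-fold, we'd need to lose roughly 60% of the signal in those diseased kidneys relative to their own controls, consistently. Loss shared across a strain largely cancels in the ratio. With identical fixation, one staining batch and probes that tolerate fragmentation, selective loss that large is unlikely, and a few weeks' difference in block age won't supply it. Ppib staining would document this.

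We should also ask whose RNA we're counting. Infiltrating leukocytes express Aim2, so stained area reflects both cell composition and expression per cell. That limits the mechanism we can claim, but the tissue-level increase remains real.

We would establish that, at these endpoints and matched proteinuria, cortical Aim2 RNA signal rises substantially more over baseline in the pristane model. That makes pristane in SWR × NZB F1 the sensible choice. The comparison covers each whole model, including strain and timing, and induction within resident cells would need cell-marker co-staining.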